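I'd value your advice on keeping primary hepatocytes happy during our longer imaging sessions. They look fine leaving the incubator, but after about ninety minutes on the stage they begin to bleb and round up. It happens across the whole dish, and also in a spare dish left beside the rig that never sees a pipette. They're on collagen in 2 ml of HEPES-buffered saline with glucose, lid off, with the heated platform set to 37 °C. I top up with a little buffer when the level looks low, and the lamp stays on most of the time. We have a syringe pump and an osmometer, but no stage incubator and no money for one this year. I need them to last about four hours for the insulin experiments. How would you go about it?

I'd tackle evaporation first. An open, heated 2 ml dish can concentrate substantially in ninety minutes, and topping up with buffer leaves the extra salt behind. Measure osmolality at 0, 45 and 90 minutes. A rise of more than about 5% needs fixing.

- Use 3 to 4 ml and a lid with a small pipette hole. Replace the remaining loss with sterile water from the syringe pump, delivered away from the cells, at a rate found by weighing a dummy dish over an hour.
- Measure the liquid temperature beside the cells and aim for 35 to 37 °C, since the platform reading can mislead.
- Plain saline is thin support for four hours. Try insulin-free Williams' E or L-15 suited to room air, checking that the pH holds near 7.4. Williams' E needs HEPES in place of most of its bicarbonate.
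- Keep the lamp off between positioning steps.

If osmolality is stable, leave a covered dish of your saline in a 37 °C oven without CO2. Blebbing there implicates the buffer, while survival points to stage heat or light.

If drift persists, perfuse warmed medium at about 2 to 4 ml per hour with a matching outflow, which also makes adding insulin easy. Do a four-hour trial before the real experiment.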